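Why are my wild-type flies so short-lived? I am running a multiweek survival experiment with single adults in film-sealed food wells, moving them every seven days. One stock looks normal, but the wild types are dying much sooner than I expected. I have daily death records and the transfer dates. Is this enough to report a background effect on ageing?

Not yet. Moisture condenses in sealed food wells and appears to kill susceptible stocks, so one healthy stock does not show that your housing suits the others.

Start with your records. For each day since transfer, calculate the death rate as deaths that day divided by flies alive that morning. If it repeatedly climbs through the week and drops on a new plate, suspect the housing. Look for merged droplets and wet corpses too.

The essential step is to repeat the experiment with plates replaced every 2–3 days for all stocks. Stay with 96 wells, since going larger fails to fix this and may hurt aged flies. Add around 170 µL of food each, allow it to cool and lose its surface moisture before sealing, and avoid uneven lighting that warms parts of the plate.

Include replicate weekly plates and standard vials for the full duration. A gap that shrinks with frequent replacement is doubtful evidence about ageing. The vials matter because the moisture explanation is unproven and some lifespan loss may remain.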